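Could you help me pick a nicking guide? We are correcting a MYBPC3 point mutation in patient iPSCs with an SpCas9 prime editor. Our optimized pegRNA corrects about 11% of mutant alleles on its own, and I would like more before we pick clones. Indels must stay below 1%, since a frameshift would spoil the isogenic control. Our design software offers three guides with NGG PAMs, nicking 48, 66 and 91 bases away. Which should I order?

Widen the search before ordering. All three guides can nick uncorrected DNA, so both strands may be nicked at once, which promotes indels. A PE3b guide matches the corrected sequence and acts mostly after editing. It must overlap the edit, where NGG is often unavailable, but SpCas9 also recognizes NAG weakly, and that can be enough.

1. Scan the corrected sequence, opposite the pegRNA protospacer, for 20-base protospacers followed by NGG or NAG. Set no minimum nick distance.
2. Keep those whose protospacer is changed, or whose PAM is created, by the correction. Favor new PAMs and edits within about ten bases of the PAM.
3. Order these first, and put your three guides in any spare slots.
4. Sequence replicates with untreated and pegRNA-only controls. From the fractions of correct, indel-free reads, calculate correction as (treated − untreated)/(1 − untreated).
5. Among guides that beat the pegRNA alone and stay under 1% indels, take the best correction-to-indel ratio. If none qualifies, omit the nick.

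Evidence for NAG nicking guides is thin, and yours may be inactive. The pegRNA-only wells will tell you.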